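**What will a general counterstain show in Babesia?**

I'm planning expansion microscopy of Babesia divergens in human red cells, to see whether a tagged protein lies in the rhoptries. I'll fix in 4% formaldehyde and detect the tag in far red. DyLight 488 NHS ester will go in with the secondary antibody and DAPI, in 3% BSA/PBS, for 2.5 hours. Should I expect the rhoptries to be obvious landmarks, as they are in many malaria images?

**Best answer**

You're expecting a familiar pattern from a broad stain while letting another reagent decide what it is dissolved in. The appearance of such a stain can belong to the whole recipe. Keep the label but change its surroundings, and different structures may dominate.

Your diluent comes from the antibody step, and I suspect it will favour outlines over organelles. If the rhoptries are hard to pick out, you could wrongly decide that your tag lies outside them.

My reason is what happens in expanded Plasmodium falciparum. There, this dye in 3% BSA delineates the red cell, parasite and nuclear membranes, which is useful for separating crowded nuclei by subtracting it from DAPI. It is plain PBS that makes rhoptries and other protein-dense structures prominent. The evidence is limited and the mechanism unknown, so I can't promise that Babesia behaves alike.

To find out, cut a gel in two. Stain one piece as planned. Give the other its antibodies, wash it, and apply the dye at 10 µg/mL in plain PBS for 2.5 hours. If Babesia follows suit, the second piece should show dense apical bodies and the first should show boundaries. Score your tag in whichever resolves the rhoptries, and record the diluent with every image.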